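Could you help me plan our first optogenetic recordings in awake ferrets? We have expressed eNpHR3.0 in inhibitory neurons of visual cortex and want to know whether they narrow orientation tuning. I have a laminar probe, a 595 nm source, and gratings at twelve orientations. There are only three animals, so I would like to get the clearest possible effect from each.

With so few ferrets, your priority is to preserve the cortex you start with. Pushing for complete silencing can eliminate sensory responses and produce bursting that does not reverse. Even a bright setup test might compromise every later trial, including interleaved controls.

Before using the source, collect spontaneous activity and reference grating responses, and make sure ongoing firing is sustained.

Then show a blank screen and try short, faint pulses, increasing gradually. Hold at the first intensity that plainly elevates population firing. Calculate 100 × (on − off)/off, treating 25–100% as a provisional range borrowed from mice. Titrate each ferret separately, because the same brightness can suppress very differently with expression and depth.

Run interleaved gratings at that intensity, and subtract each condition's own prestimulus baseline before comparing tuning. Any effect will probably be partial.

The warning comes from unquantified observations in one lab's mouse auditory recordings, and other groups' results are mixed. Test whether it applies by rechecking light-off rates, burstiness, and grating responses after titration and before finishing. If they have changed persistently, withhold judgment on a null and repeat gently in an unexposed ferret.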